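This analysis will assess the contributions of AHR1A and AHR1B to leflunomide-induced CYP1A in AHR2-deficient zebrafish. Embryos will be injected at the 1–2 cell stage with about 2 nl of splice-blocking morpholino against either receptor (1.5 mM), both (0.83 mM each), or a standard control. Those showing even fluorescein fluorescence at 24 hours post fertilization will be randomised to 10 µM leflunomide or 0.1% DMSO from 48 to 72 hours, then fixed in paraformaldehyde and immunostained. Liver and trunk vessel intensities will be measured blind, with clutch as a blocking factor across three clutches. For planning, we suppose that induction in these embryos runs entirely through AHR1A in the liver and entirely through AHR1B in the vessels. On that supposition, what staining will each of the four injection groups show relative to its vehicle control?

If I imagine getting the wrong answer with good-looking controls, I trace it to knockdown fading during exposure. Fluorescein at 24 hours shows delivery, but says nothing about splicing at 48–72 hours. A returning receptor would restore CYP1A and look dispensable.

How likely is that? Morpholinos resist degradation, the unfed embryo gains little total mass, and knockdown commonly lasts about three days. I calculate 3 pmol per single injection, roughly 25 ng, which is a generous dose. Recovery would also have to supply enough receptor early enough for CYP1A to accumulate. Faint residual staining is plausible, but restored induction is unlikely.

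The double injection has only 55% as much of each morpholino, so I'd expect any leak there first. Still, roughly 14 ng each is substantial, and RT-PCR on siblings at 72 hours would confirm the block.

On the stated supposition, I expect standard controls to show induction over vehicle in both liver and trunk vessels. AHR1A morphants should have liver staining near vehicle levels with vessel induction preserved. AHR1B morphants should retain liver induction with vessels near vehicle levels. Double morphants should show little or no induction at either site.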